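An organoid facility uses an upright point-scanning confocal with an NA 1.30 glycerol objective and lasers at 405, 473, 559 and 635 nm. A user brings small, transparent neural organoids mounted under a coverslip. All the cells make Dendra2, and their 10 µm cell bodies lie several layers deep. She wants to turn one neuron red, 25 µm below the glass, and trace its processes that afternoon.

The telling detail is that other Dendra2 cells sit directly above and below her target, in the path of any focused beam.

**Question 1. Which illumination should she choose, and why?**

She should use primed conversion. Light at 405 nm converts protein throughout its cone even at low power, so she could end up tracing several neurons as one. In primed conversion, blue light produces a brief intermediate and red light turns it into the red protein. The need for both beams probably accounts for the confinement to their common focus. With visible red light and NA 1.30, expect a zone about 4–8 µm thick without beam-separating optics.

**Question 2. How should she carry it out?**

She sets 473 nm to 2–4 µW and 635 nm to 1–2 mW, measured at the sample, making red about 500 times stronger. She selects the fastest scan, around 2 µs per pixel. After focusing on the middle of the soma, she draws a 4–5 µm circle inside it and scans with both lasers together for several seconds to a minute, checking at 559 nm between bouts.

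A dim cell needs more scanning or another round half an hour later, because stronger blue light would bleach it. Spare organoids will reveal the shortest useful exposure. She confirms a single red soma in side views of a z-stack, then waits 2–4 hours for the neurites to fill.

**Question 3. What could spoil the selectivity?**

Low NA and depth matter most. Near NA 1.05, the zone becomes thicker than her cells. It also roughly doubles between 20 and 50 µm deep, so she should favor shallow targets. Near-infrared light may not confine conversion without extra optics. These estimates rest on gels, so she must verify confinement and cell health in her own organoids.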